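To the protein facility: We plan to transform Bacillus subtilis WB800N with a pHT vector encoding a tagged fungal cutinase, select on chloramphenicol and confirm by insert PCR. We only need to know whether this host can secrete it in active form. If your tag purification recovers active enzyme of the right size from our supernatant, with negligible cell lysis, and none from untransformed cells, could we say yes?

Reply: You are relying on an engineered stock, and those can shape results unaided, much as one fly stock used to drive genes in glia stalls nerve remodelling by itself, for reasons unknown. WB800N has pBR322-derived DNA in its chromosome, including bla, ColE1 and cat sequence. That makes backbone PCR uninformative, and lets shuttle vectors recombine to give resistant clones without free plasmid.

For this to mislead you, however, your claim would have to depend on the gene's location or copy number. Your clone may indeed be an integrant, but active, tagged cutinase secreted from a chromosomal copy answers your question equally well. So yes, that result would support your conclusion. Select and screen as planned, and send us both supernatants.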